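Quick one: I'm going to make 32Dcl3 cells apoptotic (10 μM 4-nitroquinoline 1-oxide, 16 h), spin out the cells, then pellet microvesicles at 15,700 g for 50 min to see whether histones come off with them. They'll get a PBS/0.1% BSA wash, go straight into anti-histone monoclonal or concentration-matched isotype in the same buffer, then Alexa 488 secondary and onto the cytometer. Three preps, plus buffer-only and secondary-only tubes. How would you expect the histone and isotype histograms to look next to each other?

Let's start with where the histones go. During apoptosis, chromatin is cut into nucleosomal pieces, the nucleus breaks up, and some of that material moves into blebs and onto the cell surface. Sixteen hours with this DNA-damaging drug gives time for those blebs to be shed, and 15,700 g for 50 minutes should bring down the larger vesicles, which are also the ones our cytometer sees best.

Now we draw a vesicle with an antibody outside it. We haven't permeabilized anything, so could the membrane hide the histones? It will hide whatever is sealed inside, but for the two histograms to overlap, nearly all the histone would have to be out of reach. That's unlikely here, because apoptotic vesicles display chromatin on their outer surface, and some will have become leaky by this time. We may undercount their total content, but we only need an accessible fraction to see that histones come off with them.

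Next we ask whether sticky vesicles or antibody aggregates could swamp that signal. These are myeloid cells, so some Fc receptor binding is possible, and dying material binds protein nonspecifically. BSA should limit the general stickiness, and the remaining background is unlikely to rival binding to so abundant an antigen. Our matched isotype and secondary-only tubes will show its size, while the buffer tube shows which events are noise.

So we should expect the isotype to sit low, close to secondary-only, with the anti-histone histogram clearly shifted to the right in all three preps. It will probably be broad, perhaps with a bright shoulder and a dim end overlapping the isotype, because vesicles vary in size and chromatin load. We can run it as planned and read that shift as antibody-accessible histone associated with the vesicles.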